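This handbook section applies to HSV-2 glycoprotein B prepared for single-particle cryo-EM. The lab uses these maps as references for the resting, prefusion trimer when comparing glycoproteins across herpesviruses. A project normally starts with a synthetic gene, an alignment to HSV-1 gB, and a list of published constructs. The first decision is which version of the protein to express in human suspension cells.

Use full-length wild-type gB, and keep prolines out of its central helix.

1. Extract gently in DDM/CHS at pH 8, because HSV-1 gB stays roughly 80% closed this way.
2. Skip equivalents of H516P. Closed and postfusion gB both need straight helices, so prolines favor the kinked, primed intermediate.
3. For uniformity, try the aligned equivalent of S392C/A527C, which ties together residues that separate on opening.
4. Confirm straight helices and a sealed apex by 3D subclassification, because this guidance is extrapolated from limited HSV-1 evidence.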